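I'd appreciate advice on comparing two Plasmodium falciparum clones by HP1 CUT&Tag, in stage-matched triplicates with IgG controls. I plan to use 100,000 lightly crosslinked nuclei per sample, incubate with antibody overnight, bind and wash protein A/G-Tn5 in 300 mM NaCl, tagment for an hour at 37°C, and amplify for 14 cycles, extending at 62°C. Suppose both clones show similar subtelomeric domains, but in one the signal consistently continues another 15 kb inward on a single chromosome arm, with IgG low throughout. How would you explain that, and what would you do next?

CUT&Tag was developed on mammalian chromatin and relies on reasonably even transposition and amplification. P. falciparum is about 80% AT, so its relatively GC-rich subtelomeres could be over-recovered. However, your 300 mM salt suppresses untargeted Tn5 binding, the 62°C extension helps preserve AT-rich fragments, and IgG is low. More decisively, composition bias should affect the same sequence in both clones. It would hardly produce a reproducible 15 kb extension on one arm.

Mapping also assumes that both genomes match the reference, and parasite chromosome ends rearrange readily. A deletion with telomere healing could bring this region closer to a telomere, or a duplicate could sit in heterochromatin elsewhere. That is worth checking, although a continuous extension from an otherwise similar domain fits a shifted boundary better, and a simple copy gain would not lift background to heterochromatin levels.

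The likeliest explanation is real, clonally inherited spreading of HP1 heterochromatin on that arm. Confirm that uniquely mapped reads support it, and sequence both clones' genomic DNA, ideally with long reads, to see whether a structural change underlies it. Then run HP1 or H3K9me3 ChIP-qPCR across the boundary and measure the enclosed genes' RNA at the stage when they are normally expressed. I would expect lower expression in the clone with the extension.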